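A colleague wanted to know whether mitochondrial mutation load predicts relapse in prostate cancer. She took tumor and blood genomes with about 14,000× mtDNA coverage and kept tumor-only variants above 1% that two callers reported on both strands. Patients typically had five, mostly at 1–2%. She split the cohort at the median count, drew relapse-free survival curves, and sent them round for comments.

These groups may partly reflect sequencing error. Calls bunched just above 1% suggest overcounting, and her depth and filters cannot exclude systematic artifacts. She should regroup patients using mutations above 5% and redraw the curves. To justify anything lower, she should compare substitution spectra at 1–2%, 2–3% and 3–5% with the spectrum above 5%, checking for excess T>G and loss of strand bias. Every added bin must match. Abnormal bins may include real mutations, but they should be labeled unresolved and left out of the survival analysis.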